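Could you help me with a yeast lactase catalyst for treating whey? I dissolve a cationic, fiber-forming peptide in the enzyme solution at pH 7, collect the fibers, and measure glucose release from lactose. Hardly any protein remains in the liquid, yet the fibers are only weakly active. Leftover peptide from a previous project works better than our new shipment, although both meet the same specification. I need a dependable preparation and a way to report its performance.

Good capture with poor activity can result when fibers grow around an enzyme and expose it to inhibitory peptide monomers. Older powder may have partly assembled, reducing that exposure. The remedy is to finish assembly and remove residual monomer before adding lactase. Evidence comes from RubisCO and a few related peptides, so begin by checking your own pair.

1. Assay lactase alone, with freshly dissolved peptide, and with isolated fibers at the same peptide concentration. Inspect both lots by electron microscopy. Inhibition confined to fresh peptide supports this plan. If monomer is harmless, your present mixing order may be fine.
2. Confirm that lactase and scaffold carry opposite charges at your working pH. This favors binding without guaranteeing it.
3. Prepare 2.5–5 mM peptide in a lactase-compatible buffer with no enzyme. Sonicate briefly and allow three days at room temperature.
4. Centrifuge at about 400,000 g for one hour at 4 °C. Discard the liquid and take up the fibers in fresh buffer. This matters most, because waiting alone leaves monomer behind.
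5. Add lactase, hold for 16–20 hours at 4 °C, then pellet and resuspend. Save this supernatant.
6. Vary the enzyme dose at a fixed scaffold concentration, starting near 0.8 mg/mL fibers. At low doses, try 1 mg/mL serum albumin.
7. Report recovery as total pellet activity divided by the activity of a matched free-lactase control. Report active loading as pellet activity/(free-enzyme specific activity × scaffold mass).
8. Measure protein and activity in the saved liquid. If neither is present and recovery remains poor, consider inhibition, blocked active sites, or precipitation. Material that sediments in five minutes at 8,000 g suggests precipitation.
9. Verify that activity survives washes with up to 300 mM salt, and repeat with independent peptide lots.

Do not assume that surface binding will protect lactase from heat or proteases during whey processing.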